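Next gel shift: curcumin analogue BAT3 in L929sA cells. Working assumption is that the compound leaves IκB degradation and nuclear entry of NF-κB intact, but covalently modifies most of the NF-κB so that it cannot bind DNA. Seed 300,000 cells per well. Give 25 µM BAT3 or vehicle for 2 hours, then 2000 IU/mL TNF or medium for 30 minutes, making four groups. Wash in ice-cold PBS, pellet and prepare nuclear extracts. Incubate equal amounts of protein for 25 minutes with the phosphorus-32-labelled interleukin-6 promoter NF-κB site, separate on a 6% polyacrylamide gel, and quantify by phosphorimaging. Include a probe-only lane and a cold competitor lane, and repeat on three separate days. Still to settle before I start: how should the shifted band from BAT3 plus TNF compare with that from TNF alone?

A gel shift measures how much NF-κB in the extract is able to bind the probe. Bound probe runs slowly and free probe runs ahead, so with probe in excess, the shifted band tracks binding-competent protein. NF-κB that has reached the nucleus but cannot bind DNA contributes nothing to it.

Thirty minutes of TNF should degrade IκB and bring plenty of NF-κB into the nucleus, giving a strong band. On my working assumption, just as much enters after BAT3, but most of it is modified. Because the modification is covalent, it should persist through the PBS wash, extraction and binding reaction, even though the free compound has gone.

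Could the BAT3 extracts give a weak band simply because they contain less usable protein? I am adding equal protein to each reaction, which corrects for differences in cell recovery and extraction yield. Ordinary loading errors of roughly 10–20% are small beside the loss of most binding, and they should not favour the same lane on three separate days. General damage would have to inactivate much of the nuclear protein within two and a half hours, in cells that, on my assumption, still degrade IκB and import NF-κB normally. That is unlikely, and any minor damage would only weaken an already weak band, so the prediction stands.

The BAT3 plus TNF band should be much fainter than the TNF-only band and at the same position, since the remaining signal comes from unmodified NF-κB. If roughly 80% were modified, for example, about a fifth of the signal would remain. Vehicle alone and BAT3 alone should give little or no shift, the probe-only lane should show just free probe, and cold competitor should remove the specific band. I'll run it as planned and express each background-subtracted band relative to that day's TNF-only lane.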